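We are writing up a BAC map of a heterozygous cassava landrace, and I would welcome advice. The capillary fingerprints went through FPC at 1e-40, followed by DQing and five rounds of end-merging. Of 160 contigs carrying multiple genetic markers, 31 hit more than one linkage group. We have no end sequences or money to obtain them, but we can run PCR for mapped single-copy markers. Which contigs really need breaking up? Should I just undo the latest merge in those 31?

Leave the merges in place for now. Marker conflicts often trace to one clone, while real chimeras may date from your initial build. The DQer just tries tighter cutoffs, leaving strong false joins and their questionable (Q) clones behind.

Calculate each contig's Q fraction, meaning Q clones divided by all its clones, across the whole map. Flag values above about 20%, or twice your average, except tiny contigs with one Q. Test flagged contigs with marker conflicts first, then the other flagged and conflicting contigs. Include some late merges and randomly chosen low-Q contigs.

Run your markers on several clones from each part. Require at least two clones from one linkage group and two from another, and watch for distant positions within a group. For one discordant clone, remove it or fix its assignment. Allelic clones at one locus are no reason to split.

Confirmed chimeras usually resist rebuilding at 1e-60, so be ready to divide them manually by marker position and recheck each piece.

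This Q guideline is tentative and has not worked everywhere. Tune it by comparing confirmation rates in your flagged and random sets.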